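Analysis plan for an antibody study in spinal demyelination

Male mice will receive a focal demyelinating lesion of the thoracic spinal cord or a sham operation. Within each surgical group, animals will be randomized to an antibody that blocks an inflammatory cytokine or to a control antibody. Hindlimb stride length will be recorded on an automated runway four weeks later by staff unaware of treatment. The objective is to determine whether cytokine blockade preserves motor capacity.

The conventional analysis would test stride length between the lesioned groups and read longer as better. We will not rest the conclusion on that alone. Among female mice with 12 weeks of cervical cord compression, those lacking Mir21 stride shorter than wild types while swimming faster and lasting longer on a rotating rod. That reversal has not been established for our lesion, sex or treatment, but if it applies, a useful antibody could appear harmful.

**Performance.** The essential addition is one endpoint swim for all four groups. Mice will be filmed in water at 25–30°C, and speed will be calculated from continuous swims without wall contact. Rod testing will be left to the endpoint as a precaution against training acting as rehabilitation. After five days of low-speed training for 30 minutes daily, we will average three runs accelerating from 3.5 to 35 rpm, capped at 500 seconds. Shams that reach the cap will be compared by swimming.

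**Sensitivity.** Before surgery and at the endpoint, mice will acclimatize for an hour, and we will count withdrawals to ten touches per paw with a 0.4 g von Frey filament. More than two preoperative withdrawals will exclude a mouse from this analysis only.

**Decision rules.** Strides will be compared at matched walking speed.

1. If gait and swimming order the treatments alike, gait will remain the main outcome.
2. If they conflict and shams show the same stride difference, each treatment will be compared with its own shams.
3. If they conflict only in lesioned mice, we will first try repeating gait and filament tests under a non-sedating analgesic and under vehicle. Closure of the gap with analgesic alone will support guarding against pain. Persistence despite reduced sensitivity will argue against paw sensitivity, leaving pain near the lesion possible. No change in either will be inconclusive.

Conflicting gait and performance results will be reported as separate outcomes.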